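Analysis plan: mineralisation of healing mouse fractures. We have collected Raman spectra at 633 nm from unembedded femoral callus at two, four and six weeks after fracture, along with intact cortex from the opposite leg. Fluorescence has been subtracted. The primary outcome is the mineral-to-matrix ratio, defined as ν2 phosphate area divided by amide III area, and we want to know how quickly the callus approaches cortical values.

We will fit 375–500 cm⁻¹ with five non-negative Gaussians. One, confined to 388–397 cm⁻¹, will represent the organic matrix shoulder near 393 cm⁻¹. Four will represent phosphate, starting at 420, 430, 450 and 460 cm⁻¹, with widths limited to keep them off the shoulder. Only these four areas, each 1.0645 × height × full width at half maximum, will be summed. Direct integration would count matrix as mineral, flattering early callus most. No baseline anchor will lie within 380–410 cm⁻¹, because that would subtract real phosphate.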